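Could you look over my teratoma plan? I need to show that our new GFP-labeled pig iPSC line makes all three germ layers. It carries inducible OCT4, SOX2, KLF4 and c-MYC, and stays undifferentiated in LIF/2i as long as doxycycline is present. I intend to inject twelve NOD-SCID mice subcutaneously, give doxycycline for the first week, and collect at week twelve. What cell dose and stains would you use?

A short induction followed by months of growth is standard, but it suits cells that stay pluripotent with their transgenes off. Yours need doxycycline, and tumors from such pig cells can regress when it stops, even after seven weeks of treatment. Roughly speaking, shrinkage begins in three days and can take a 10 mm tumor to 5 mm within a week. The evidence amounts to anecdote from a single line, so I would build in a check on yours.

Inject 1.5 million cells per mouse and provide 2 mg/mL doxycycline in the drinking water for about seven weeks. Followed by one week off, that is a usable schedule, though others may do as well. Budget for about six tumors from your twelve mice, and add animals if that is too few. Without doxycycline, I wouldn't expect any by four weeks, although slower ones could emerge.

Next, keep half the tumor-bearing mice on doxycycline and move the others to plain water. Above all, take caliper readings that day and every day after. If the withdrawn tumors shrink, harvest by day seven, or sooner for any that halve or drop to 5 mm. Collect treated tumors alongside them.

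Stain both groups for SOX17, smooth muscle actin and βIII-tubulin, and require each to lie in GFP-positive tissue. Back up βIII-tubulin with matching histology before claiming ectoderm. Compare the differentiated tissue between groups, too, since it is possible that only undifferentiated cells disappear.

If the treated tumors already contain all three donor lineages, you have your answer and can drop withdrawal. If tumors are stable or growing on plain water, let them mature. If they shrink only off the drug, I would next try withdrawing as each approaches 10 mm, without promising that it helps. In that case, replace your week-twelve collection with a harvest within a week of the switch.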